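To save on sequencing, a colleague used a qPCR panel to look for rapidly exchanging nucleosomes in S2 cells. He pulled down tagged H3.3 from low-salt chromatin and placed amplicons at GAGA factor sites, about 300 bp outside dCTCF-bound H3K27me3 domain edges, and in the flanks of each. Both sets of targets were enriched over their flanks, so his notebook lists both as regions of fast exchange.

The amplicons beside dCTCF-bound edges sit just where H3.3 and turnover part ways. Metabolic labeling there indicates slower exchange than in neighboring chromatin, whereas at GAGA factor sites it rises along with H3.3. Switching to qPCR does not remove that mismatch.

He should record the edges as H3.3-enriched and note that existing labeling data favor lower turnover. Those averages from one cell line cannot classify individual loci. To check his panel, he should run it on nucleosomes captured after labeling new histones, normalize to nucleosome input, and compare targets with flanks.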